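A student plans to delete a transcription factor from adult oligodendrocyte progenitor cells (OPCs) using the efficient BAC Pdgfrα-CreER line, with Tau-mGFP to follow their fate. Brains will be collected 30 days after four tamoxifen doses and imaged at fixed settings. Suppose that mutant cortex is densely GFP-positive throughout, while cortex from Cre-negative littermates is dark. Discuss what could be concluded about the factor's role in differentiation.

Model answer: Autofluorescence or antibody background would be the first worry, but the dark Cre-negative tissue excludes both.

The harder issue is the step from "labeled" to "descended from the intended cells". It holds only if that exact driver and reporter are selective together, since different reporters can expose different populations under the same driver.

This is the Kang driver. Although OPC-specific with Rosa26-YFP, it produces widespread, seemingly nonspecific GFP with Tau-mGFP, by day 7 and with as little as one dose. The evidence is limited, and neither the cell types, possibly neurons, nor the dependence on tamoxifen is established. Reading the dense signal as a surge of new myelin would credit the deletion with something the pairing can do alone. Nothing follows about differentiation.

The student should repeat the tracing with the lower-efficiency Rivers Pdgfrα-CreERT2 line, in mutants and Cre-positive controls. This marks a subset of OPCs plus their progeny, so cells should be classified by PDGFRα staining and the presence of internodes. The phenotype should then be confirmed with the Kang driver and no Tau-mGFP, by providing 0.2 mg/mL EdU in drinking water from day 7 for about 24 days and comparing EdU-positive, CC1-positive densities.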